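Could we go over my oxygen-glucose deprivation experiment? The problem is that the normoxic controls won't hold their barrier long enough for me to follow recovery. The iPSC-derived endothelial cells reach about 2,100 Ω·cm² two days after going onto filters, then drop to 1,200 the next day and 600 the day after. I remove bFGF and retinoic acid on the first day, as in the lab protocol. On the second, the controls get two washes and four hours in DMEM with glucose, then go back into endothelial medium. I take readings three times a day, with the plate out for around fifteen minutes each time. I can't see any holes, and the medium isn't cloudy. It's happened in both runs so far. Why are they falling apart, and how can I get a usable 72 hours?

Most likely you're seeing the usual decline of these cells, which often peak around day two, accelerated by washes, DMEM and repeated cooling. Junctions can loosen considerably without visible holes.

Plating stress can also make the barrier fade early. If you don't already, add 10 µM Y-27632 for the first 24 hours on filters, even with fresh cells, to help them attach and spread.

Before repeating the deprivation, compare untouched filters read daily, untouched filters read three times daily, and sham-treated filters read daily, in triplicate. Include untouched filters seeded without Y-27632 to check whether it helps your line.

1. If all decline, the culture's lifespan is the limit. Try B-27 at 1:200 in place of serum, and compare no feeding with gentle half changes. Add these arms to the same pilot if you can. Astrocyte or pericyte co-culture is the next option for extending the plateau.
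2. If the sham falls fastest, reduce to one gentle, prewarmed wash in both groups, checking that residual glucose stays low in deprived wells. Return the cells to their saved medium afterwards.
3. If frequent readings make it worse, measure just before and after treatment, then daily, keeping the plate on a 37 °C warmer and out for under five minutes.

Express recovery relative to time-matched controls, and confirm the endpoint with fluorescein permeability. Controls needn't stay at 2,100, as holding above about 1,000 Ω·cm² is generally usable. If they still can't manage that, limit the study to the 24 to 48 hours they support.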